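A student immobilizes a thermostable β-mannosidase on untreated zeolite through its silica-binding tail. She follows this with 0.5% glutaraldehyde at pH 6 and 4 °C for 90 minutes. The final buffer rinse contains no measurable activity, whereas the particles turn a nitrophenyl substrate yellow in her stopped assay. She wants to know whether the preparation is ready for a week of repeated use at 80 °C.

Question 1. Does the clean rinse establish permanent attachment?

It does not, because the tail resists buffer even without crosslinking. She should elute a sample with 1 M betaine, pH 6, in three five-minute rounds at room temperature, alongside an uncrosslinked sample that ought to release its enzyme. She then assays the starting material, eluates and particles.

Question 2. Which treatment should she choose if she can make just one more batch?

She should use 10% glutaraldehyde, mixing 40 µL of 25% stock with 60 µL of buffer per 5 mg of loaded zeolite. After the same cold incubation, she washes three times. With no amines on the mineral, the proteins must be tied to one another, and her mild treatment could leave around half of them removable. Evidence across enzymes is limited, so the new batch needs the betaine check too.

Question 3. How can she distinguish too little crosslinking from damage?

With too little, activity missing from the particles turns up in the eluates. If particles and eluates together fall short of the starting value, she should suspect inactivation or poor substrate access.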